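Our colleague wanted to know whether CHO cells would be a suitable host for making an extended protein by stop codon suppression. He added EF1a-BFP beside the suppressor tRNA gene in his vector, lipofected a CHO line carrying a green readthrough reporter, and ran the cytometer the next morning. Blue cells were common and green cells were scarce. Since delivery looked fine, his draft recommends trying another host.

The vector needs testing before the host is rejected. EF1a is a strong Pol II promoter, and an active cassette of that kind can depress the output of a Pol III gene on the same molecule. Severalfold fewer cells may show readthrough while marker expression and the brightness of the remaining positives look normal. The blue signal therefore cannot vouch for the tRNA.

He should move BFP to a second plasmid and check the tRNA backbone for other Pol II units, including mammalian resistance genes. He should then compare the tRNA plasmid alone, the two-plasmid mixture and his original vector, matching copy numbers and topping up with promoterless DNA. A BFP-only well gives background readthrough, and a combined vector with EF1a inactivated separates transcription from plasmid size.

The deciding number is the green percentage of all live cells, measured early and at harvest. If it rises without the neighboring cassette, the construct was limiting. Evidence for this effect comes from one human cell line, so this comparison is needed to establish whether it applies in CHO.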